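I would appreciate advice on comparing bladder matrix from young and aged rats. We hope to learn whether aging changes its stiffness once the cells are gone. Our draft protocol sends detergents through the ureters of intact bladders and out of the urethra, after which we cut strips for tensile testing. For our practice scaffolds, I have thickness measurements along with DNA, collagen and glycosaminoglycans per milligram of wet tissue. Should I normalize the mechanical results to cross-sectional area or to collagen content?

Every scaffold measurement reflects both what the animal built and what processing left behind. In your rig, fluid backs up behind the urethra and fills the organ. That tends to thin the wall and remove half or more of the collagen and glycosaminoglycans, while leaving more DNA than free drainage would. Both of your proposed denominators are therefore altered, and you cannot assume that the two ages suffer equally.

First, excise the apex from every bladder before connecting it. Deliver 3 ml/min through the ureters, and keep the cut wide and clear enough that nothing accumulates inside.

Second, pilot this at both ages, because the evidence is narrow and may not carry over to old tissue. Compare thickness, composition and DAPI staining with native wall of the same age. Express contents per dry mass, dividing each wet value by (1 − water fraction), so that hydration does not pass for aging.

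Finally, once nuclei are absent and matrix is close to native, test your strips. Calculate stress from cross-sectional area and report collagen alongside it.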